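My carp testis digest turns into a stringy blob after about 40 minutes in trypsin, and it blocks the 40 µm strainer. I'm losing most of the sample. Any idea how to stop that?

The blob is almost certainly DNA released from damaged cells, especially sperm. Add DNase I at about 100 µg/ml from the start, with a fresh dose at 20 to 30 minutes because trypsin degrades it. DNase needs magnesium and calcium, so digest in L-15 or complete Hanks' solution and avoid trypsin-EDTA.

To check, put a piece of the blob in fresh medium with DNase. If it loosens within ten minutes, it is DNA, and you can rescue the rest the same way. Any firm pieces left are undigested tissue and need finer mincing.

Next, reduce the source. Rinse the minced testis until the washes stop looking milky, and use immature or regressed males if you can. Allow about 10 ml per gram, rock gently at 20 to 25 °C, and use a wide-bore tip. If trypan blue shows viability below about 80%, halve the trypsin or collect the freed cells every 20 minutes.

Stop the digest with 10% serum and keep DNase in the washes. Filter through a wetted 100 µm strainer before the 40 µm one, and do so before spinning, since pelleting packs cells into the strands.

If it still gels, try a fresh DNase stock, dissolved without vortexing, then switch to collagenase at 1 to 2 mg/ml with DNase for one to two hours.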